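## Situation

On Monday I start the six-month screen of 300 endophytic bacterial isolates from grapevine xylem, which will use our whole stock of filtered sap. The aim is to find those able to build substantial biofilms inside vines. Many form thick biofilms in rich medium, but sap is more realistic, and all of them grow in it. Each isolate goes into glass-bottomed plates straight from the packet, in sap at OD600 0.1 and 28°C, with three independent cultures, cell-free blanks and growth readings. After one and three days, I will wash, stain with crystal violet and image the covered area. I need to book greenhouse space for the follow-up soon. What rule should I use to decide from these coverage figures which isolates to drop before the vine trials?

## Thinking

The easy rule would be to drop whatever grows well but covers little glass on both days. That only works if failure in my plates predicts failure in a vine, so I need to consider how a good colonizer could score zero.

Poor growth is an unlikely cause, since everything grows in sap and I have readings to catch the slow ones. Stained sap deposits will show in the blanks. Three cultures handle ordinary noise, and two time points give some protection against early dispersal.

That leaves the surface. I have made the liquid realistic, but the cells must still hold on to bare glass through a wash. In a vessel they meet cellulose, lignin and pectin, with pits to lodge in. Untreated glass is smooth and negatively charged, and most bacteria are negatively charged too. Xylem sap is generally dilute, so it should screen that repulsion poorly and lay down less of a conditioning film than rich medium does. Sap and glass together could therefore give almost no attachment, even for isolates that thrive on vessel walls. The thick biofilms in rich medium cannot reassure me about that, and my replicates would simply reproduce the same false negative.

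Would keeping the top fifth rescue the screen? It would if glass lowered every score proportionally, but an isolate that binds specifically to plant polymers has no reason to keep its rank. I don't know that the assay will fail, but the risk seems substantial, and I would discover it with no sap left.

Monday will therefore start with about a dozen varied isolates, including strong rich-medium biofilm formers, in a little sap. I will compare bare glass with thin, sterile grapevine xylem sections under the same wash, using a fluorescent cell stain because wood takes up crystal violet. If the rankings agree, I can drop isolates that are consistently low on both days. If they disagree, the screen moves to xylem sections. I'll book the greenhouse by capacity, for perhaps thirty isolates, and drop nothing on unvalidated glass coverage.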